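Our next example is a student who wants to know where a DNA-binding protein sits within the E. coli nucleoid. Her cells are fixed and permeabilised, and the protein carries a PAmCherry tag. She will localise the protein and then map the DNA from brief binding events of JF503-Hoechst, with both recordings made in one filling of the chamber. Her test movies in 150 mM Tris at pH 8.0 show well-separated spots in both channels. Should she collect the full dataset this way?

Yes, she should. When you image DNA alone with a rhodamine–Hoechst probe, staying in PBS to avoid thiols costs you photons. The probes are brighter in 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0, and their binding times stay similar. But her chamber also contains PAmCherry, and reducing buffers can impair photoactivatable proteins. She therefore has a sound reason to leave the thiol out. JF503-Hoechst still works in her 150 mM Tris, so she keeps that buffer and records both channels as planned.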